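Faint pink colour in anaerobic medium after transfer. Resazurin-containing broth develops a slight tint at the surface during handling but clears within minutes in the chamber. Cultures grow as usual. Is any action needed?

No action is needed. A faint pink tint at the surface means that a little oxygen entered during handling, and its disappearance within minutes shows that the medium still has reducing capacity. With cultures growing normally, you can carry on as you are. Just let the colour clear before inoculating, especially with very oxygen-sensitive strains or small inocula.

It is only worth intervening if the pattern changes:

1. If clearing takes progressively longer, or the pink spreads through the broth, the reducing agent is probably running out. Make fresh medium with freshly prepared reductant, typically 0.05% cysteine hydrochloride.
2. If only one bottle stays pink, suspect its cap or stopper. Discard that broth and replace the closure.
3. If several previously colourless media turn pink while open in the chamber, check its oxygen and hydrogen levels, regenerate the catalyst and inspect the gloves for leaks.

Keeping an uninoculated tube from each batch makes such changes easier to spot, because growing cultures can decolourise the indicator themselves. Storing medium in small aliquots also avoids repeatedly exposing the same bottle.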